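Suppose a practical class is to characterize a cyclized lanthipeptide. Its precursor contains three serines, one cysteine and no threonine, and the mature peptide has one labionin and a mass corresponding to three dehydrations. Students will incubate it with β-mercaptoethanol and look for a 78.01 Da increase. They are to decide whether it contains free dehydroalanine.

1. What should you check first?

Check whether the precursor can supply dehydrobutyrine. That residue comes from threonine, and this precursor has none.

2. When would an adduct be ambiguous?

It would be ambiguous if free dehydrobutyrine could be present. In at least one scaffold, that residue adds the thiol inside a labionin ring despite being unreactive in a linear analogue. Free cysteine and ring type would then need checking first.

3. How should the increase be read here?

Read it as free dehydroalanine, as usual. Labionin uses two dehydrated serines, leaving the third to react.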